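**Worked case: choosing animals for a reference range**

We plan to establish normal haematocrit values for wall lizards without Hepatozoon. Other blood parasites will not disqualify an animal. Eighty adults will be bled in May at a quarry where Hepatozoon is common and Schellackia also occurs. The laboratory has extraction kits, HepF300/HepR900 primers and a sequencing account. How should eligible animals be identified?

Eligibility rests on an absence, judged from a sample that may contain several related targets. Any step that recognises or copies sequences can favour some of them, leaving others almost invisible. In probe-based single-cell RNA assays, for example, one probe may supply nearly all of a gene's counts while its companions barely register, possibly because they bind or join less well.

Here the unequal contributors are two parasites, and the direction has to be learned from experience. HepF300/HepR900 were designed for Hepatozoon but preferentially amplify eimeriorinids such as Schellackia. A lizard carrying both can yield a flawless Schellackia trace and wrongly enter the reference group.

Therefore treat such a read as leaving Hepatozoon status unknown. Preferably screen every candidate's blood by melt-curve qPCR, which also catches more light infections. Start with DNA at 10 ng/µl, calibrate the peaks with controls and verify second peaks by sequencing. Exclude animals with gamonts on a smear, and admit only those negative for Hepatozoon in the independent molecular test.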